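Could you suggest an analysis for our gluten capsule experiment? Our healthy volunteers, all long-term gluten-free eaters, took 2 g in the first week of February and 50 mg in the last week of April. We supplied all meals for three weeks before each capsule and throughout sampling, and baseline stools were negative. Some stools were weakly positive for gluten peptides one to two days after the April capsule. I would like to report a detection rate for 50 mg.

You can credit those positives to the 50 mg capsule. An earlier gram dose confuses matters when it is recent, since its peptides can reappear after negative stools a week or somewhat longer after ingestion. Your doses were nearly three months apart, far beyond that timescale, and you controlled the diet before the second. Count each volunteer with a positive stool 0.5–3 days after the April capsule as detected, divide by the number sampled in that period, and give a binomial confidence interval. No adjustment for February is needed.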